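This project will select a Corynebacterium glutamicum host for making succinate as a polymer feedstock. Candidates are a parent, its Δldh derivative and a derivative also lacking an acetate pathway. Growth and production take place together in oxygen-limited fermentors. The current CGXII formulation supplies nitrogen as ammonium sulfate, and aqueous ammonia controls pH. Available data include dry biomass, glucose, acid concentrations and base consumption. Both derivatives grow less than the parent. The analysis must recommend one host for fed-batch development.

**Rationale.** No host will be rejected on growth in the current medium alone. That medium lacks urea, and strains secreting less acid receive less ammonia. Attributing their low biomass entirely to impaired NAD+ regeneration could discard the best producer, because urea can return Δldh growth to about the parental level.

**Shortlisting.** We will rank hosts by succinate titre divided by dry biomass at a shared time. Absolute titre will be reported alongside, and hosts making negligible product will be excluded.

**Primary comparison.** The parent and shortlisted hosts will be run in replicate with 0 and 5 g/L filter-sterilised urea, with ammonium sulfate unchanged. Working volume, agitation and gas flow will be identical, because zero dissolved oxygen does not establish equal supply. Acid will be available for any initial pH rise. Rescue will mean that growth and glucose uptake approach the parent's while a production advantage remains.

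**Supporting measurements.** We will record ammonia delivered, residual ammonium, amino acids and organic acids, watching for increased acetate. Pump records will be compared with estimated nitrogen dosing in g/L, calculated as 14 × (lactate + acetate + 2 × succinate), using mol/L. Adequate ammonium will not cancel the primary comparison, since CO2 from urea may itself support succinate formation. Equivalent ammonium and bicarbonate will be added in separate runs to probe these explanations.

**Selection.** The leading candidate and the parent will enter fed-batch in the same medium, containing urea if it restored growth. Titre, yield on glucose and volumetric productivity will determine the recommendation. We expect the screening ratio to overstate the final advantage.

**Limits.** Evidence for rescue is sparse and concerns Δldh with a different product. It may not extend to succinate hosts or the double deletion, and the dose is only a starting point. We will therefore verify each host separately and test the finalist at several oxygen supplies.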